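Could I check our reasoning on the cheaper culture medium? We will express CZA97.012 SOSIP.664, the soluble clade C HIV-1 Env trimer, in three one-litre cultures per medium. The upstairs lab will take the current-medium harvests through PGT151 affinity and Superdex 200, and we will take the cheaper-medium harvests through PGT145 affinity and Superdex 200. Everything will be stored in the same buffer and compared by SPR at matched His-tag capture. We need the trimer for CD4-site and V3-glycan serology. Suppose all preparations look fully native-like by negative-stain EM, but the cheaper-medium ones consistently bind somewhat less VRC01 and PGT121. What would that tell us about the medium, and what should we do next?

Three cultures per medium will show whether a modest difference exceeds culture scatter, but every cheaper-medium culture also gets a different antibody column and a different lab. Replication would reproduce a purification effect just as faithfully as a medium effect.

A medium effect is plausible. Glycans make up about half of Env's mass, PGT121 depends on those around the V3 base, and others restrict VRC01 access. However, the columns act on the same heterogeneous pool. PGT151 recognises the cleaved gp120–gp41 interface and complex glycans, whereas PGT145 recognises the apex, so they can recover different subsets. Binding at the apex followed by harsh elution also risks leaving this trimer subtly altered. If just a fifth of the sites became poorly available, the binding plateau would fall by about a fifth, which is easily the size of difference you describe.

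Your other checks would not separate these explanations. Superdex 200 removes aggregates and smaller species, but trimers with slightly different glycans or conformations run together. Negative-stain EM resolves roughly 2 nm, while shifts of a few ångströms can change antibody binding. Matched His-tag capture and a common buffer largely dispose of loading and storage-buffer differences, but equal captured mass does not mean equal numbers of accessible epitopes.

Passing the finished PGT145 material over PGT151 would not repair the comparison, since it cannot restore discarded molecules and might not reverse an induced change. You need unfractionated harvests, and because the cultures are still to be grown, using one route costs little. PGT151 is the natural choice because it already defines your reference arm.

That result would not show that the cheaper medium is worse, because medium is inseparable from purification route and lab. I am sure of the confounding, although a PGT145 effect is only a risk. Have one lab take all six harvests through PGT151 and Superdex 200, then judge the medium on the same SPR comparison.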